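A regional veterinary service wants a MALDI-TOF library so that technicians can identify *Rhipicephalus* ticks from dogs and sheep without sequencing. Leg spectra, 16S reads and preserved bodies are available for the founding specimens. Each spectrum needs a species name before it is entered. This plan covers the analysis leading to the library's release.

**Rationale.** Every future identification will inherit the founding names. A perfect 16S match to a mislabelled record, even a whole mitogenome, would produce a consistently wrong library. Validating spectra against those same names would conceal the error.

**Primary analysis.** We will verify sequence references before naming any spectrum. We will list the species and synonyms expected on these hosts locally, obtain several independent voucher sequences for each, and sequence morphologically identified material for any lacking 16S. References and queries will be cropped to the amplicon and placed in a bootstrapped maximum-likelihood tree. References that do not cluster with their own species will be quarantined for review.

**Assignment.** Thresholds will lie between the within-species and between-species proportions of differing sites among verified records. A spectrum will enter the library only when 16S, morphology and similarly checked COI references agree. Other specimens will be stored under provisional names, and suspected hybrids will require nuclear markers.

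**Release.** We will test the library on independently identified ticks that played no part in building it.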